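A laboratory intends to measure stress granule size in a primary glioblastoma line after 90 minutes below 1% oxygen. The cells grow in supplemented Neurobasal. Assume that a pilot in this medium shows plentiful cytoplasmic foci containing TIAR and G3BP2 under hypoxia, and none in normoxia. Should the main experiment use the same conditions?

It should. Medium becomes a concern when hypoxia yields few granules, because Neurobasal may suppress a response that U3024 and U251 cells show within two hours in pyruvate-free DMEM. One then repeats the exposure in that DMEM before declaring the cells incapable.

Here the pilot settles the matter, since this line responds in its own medium. Switching would only add a variable. The laboratory should keep its Neurobasal, retain the normoxic controls, and, because reoxygenation can dissolve granules within 15–30 minutes, fix every sample as soon as exposure ends.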